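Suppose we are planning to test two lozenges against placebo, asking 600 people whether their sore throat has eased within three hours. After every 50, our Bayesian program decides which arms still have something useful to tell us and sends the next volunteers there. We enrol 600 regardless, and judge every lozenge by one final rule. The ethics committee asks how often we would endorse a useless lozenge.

Expect it to happen more often than if every arm stayed open. We are dropping by expected loss, so a lozenge can retire while it is ahead and still win. Its luck never washes out. That, at least, is the likely explanation, though it remains untested.

So begin with a design that has type I error to spare. Simulate useless lozenges with dropping included, and push the first look back, fifty people at a time, until familywise error meets your target. Then check power. If you also want to stop early, tune that threshold last.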